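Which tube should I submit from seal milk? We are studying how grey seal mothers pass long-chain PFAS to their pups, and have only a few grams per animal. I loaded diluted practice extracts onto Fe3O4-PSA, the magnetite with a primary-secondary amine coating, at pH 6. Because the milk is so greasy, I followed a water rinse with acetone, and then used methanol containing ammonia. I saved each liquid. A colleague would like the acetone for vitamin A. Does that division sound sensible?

The usual practice is to treat the organic rinse as cleanup and submit the ammonia fraction, but that borrows a rule from weak anion-exchange cartridges which you cannot rely on here. Half a minute in plain acetone can take most long-chain PFAS off Fe3O4-PSA. You would probably give your colleague the analytes and pay to measure the leftovers.

Submit the acetone fraction, with no fluoropolymer in its packaging. Polypropylene vials with unlined polypropylene caps will do. Vitamin A is likely to be in that fraction too, so split it or set aside separate milk. If neither is possible, agree on which measurement matters more.

For the real samples, deal with the grease first.

1. Combine 2 g of milk with labelled standards, 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride, and extract.
2. Spin it down, chill the supernatant for an hour at −20 °C, and filter off the solids.
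3. Make 1 mL up to 20 mL with water and bring it to pH 6.
4. Vortex for ten minutes with 20 mg of particles and pull them aside with a magnet. Extra sorbent or time can reduce recovery.
5. Elute by sonicating for 30 seconds in 2 mL of acetone.
6. Take the liquid off the particles, blow it almost dry with nitrogen, and dissolve the residue in 200 µL of methanol.

Support for this comes from a single laboratory, and the distribution across your three tubes is an inference. Seal milk is also unusually fatty. Rehearse with blanks and spiked and unspiked spare milk, measuring every fraction. Add the labels after elution this time, or they will mask losses. Work out recovery as 100 × (found − unspiked) / added, adjusted for the portion taken. Short-chain PFAS and neutral precursors would need separate testing.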